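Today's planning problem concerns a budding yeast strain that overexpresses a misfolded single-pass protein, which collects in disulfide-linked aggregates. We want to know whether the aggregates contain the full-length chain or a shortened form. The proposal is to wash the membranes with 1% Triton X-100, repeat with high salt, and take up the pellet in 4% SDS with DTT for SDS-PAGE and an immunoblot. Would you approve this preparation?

You should, and the reason lies in the final solvent. Triton washes cause trouble when anchored yeast aggregates must afterwards dissolve in urea, thiourea, CHAPS and DTT for isoelectric focusing. The washes enlarge the aggregates, and that buffer then leaves them in the pellet. But look at where our pellet goes: into SDS with reductant, which dissolves even the washed aggregates. Meanwhile, detergent and salt remove much of the host protein, enriching exactly what we want to examine. So perform both washes, dissolve the pellet as proposed, and run the gel.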